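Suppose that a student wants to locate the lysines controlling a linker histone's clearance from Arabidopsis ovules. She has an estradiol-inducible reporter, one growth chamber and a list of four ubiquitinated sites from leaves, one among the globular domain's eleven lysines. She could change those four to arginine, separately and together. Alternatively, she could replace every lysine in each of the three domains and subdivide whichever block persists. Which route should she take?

The second route looks more thorough, but it stops searching wherever a group of changes has no visible effect. Any search with that stopping rule is vulnerable to interference within the group. One change may protect a molecule while its companions bring about its loss anyway.

The globular domain of this histone presents that difficulty. Its block mutant can be cleared on schedule despite carrying a substitution that stabilises the otherwise normal protein. Arginine preserves charge, but so many replacements may still destabilise the domain, an explanation that remains unproven. The student would never subdivide the block containing her answer.

She should take the first route, since a negative block would not exclude a domain in any case. Four singles and one four-site mutant require five constructs, none with more than one globular change. She should compare each with wild type for abundance before clearance begins, then count stage-matched cells retaining signal in independent lines. If the set persists, she should test the suspected site alone against the other three combined, looking for persistence only with the former.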